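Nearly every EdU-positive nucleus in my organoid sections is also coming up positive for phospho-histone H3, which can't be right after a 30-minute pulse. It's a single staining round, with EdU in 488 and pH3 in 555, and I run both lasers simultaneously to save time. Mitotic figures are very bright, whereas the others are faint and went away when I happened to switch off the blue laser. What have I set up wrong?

The simultaneous scan is letting EdU emission bleed into your pH3 channel. The 488 dye has a long emission tail that reaches the 555 detector, and EdU is usually bright enough for this to show. The faint nuclei disappearing without the blue laser is the giveaway. Your bright mitotic figures are real, and you don't need to restain.

Switch to sequential acquisition, with each laser active only for its own detector. Switching between lines keeps the channels aligned and roughly doubles the scan time. Collect about 500 to 540 nm for EdU and 570 to 620 nm for pH3. If you have a section stained only for EdU, it should now look blank in the pH3 channel.

If you need simultaneous scanning, lower the 488 power and start the red window nearer 580 nm, accepting some residual bleed. Moving pH3 to 647 in future experiments would separate them much better.

Reimage for quantification where you can. Otherwise, count only bright pH3 cells with condensed chromosomes. A few true double positives may remain, since pH3 appears as speckles in G2, but they should be rare after a 30-minute pulse with no chase.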